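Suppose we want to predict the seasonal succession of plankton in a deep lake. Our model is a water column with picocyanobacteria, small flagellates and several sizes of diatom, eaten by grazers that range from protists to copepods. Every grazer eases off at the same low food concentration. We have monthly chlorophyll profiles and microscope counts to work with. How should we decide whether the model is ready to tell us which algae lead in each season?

Most of you would fit the chlorophyll first. But a good fit can hide the wrong algae. In a California Current model, giving all grazers the same low-food refuge leaves diatoms the scarcest group, even if a common threshold is raised. They dominate the coast once thresholds rise suitably with grazer volume. Whether lakes behave this way is an open question, so we test ours.

Convert the counts to carbon and compare each group with the model. If diatoms are about right, change nothing. If they fall short, give each grazer of volume V, in µm³, the threshold T = 0.012·V^0.27 mmol C/m³. Take its preference-weighted total prey F and compute X = max(F − T, 0). Replace its saturation and refuge factors with X/(X + k)·(1 − exp(−ΛX)), where k is the half-saturation constant and Λ = 1 m³/mmol C.

Rerun with everything else fixed. Watch the copepods, because large grazers become scarce in the California model. We keep the change if diatoms recover while chlorophyll, grazer biomass and grazer sizes stay acceptable. Otherwise, we turn to nutrients, rates, prey switching and mortality.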